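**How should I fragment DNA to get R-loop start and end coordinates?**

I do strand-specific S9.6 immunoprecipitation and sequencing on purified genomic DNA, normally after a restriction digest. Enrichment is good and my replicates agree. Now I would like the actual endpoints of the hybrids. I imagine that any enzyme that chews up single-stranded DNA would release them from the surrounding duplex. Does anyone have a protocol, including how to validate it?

**Best answer**

Which enzyme you pick matters more than anything else here. Get mung bean nuclease. It takes off the displaced strand and cuts where hybrid meets duplex, yet you can still pull the hybrids down after a night of digestion.

Don't swap in S1 because it happens to be in the freezer. Unit for unit, expect weaker enrichment, poorer strand-specific maps and misplaced ends, and it can misplace ends even in a short digest. It may attack the hybrid, though that is unproven, and there is no established offset you could subtract. Other S1 conditions might work, but you would have to demonstrate that. Your old digest won't do either, since its peak edges mostly tell you where the restriction sites are.

At the bench, set up 100 µl containing your DNA and 5 U of mung bean nuclease, and leave it at 37 °C overnight. Clean up with phenol-chloroform, sonicate to roughly 250 bp, do the S9.6 pulldown, and sequence a single-stranded DNA library. Look for stacks of reads sharing a first base, because lone starts may just be sonication breaks.

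The dose comes from TaKaRa enzyme on Arabidopsis DNA. If your vendor or input differs, bracket 5 U and keep whichever amount tightens edges while retaining your familiar peaks.

For validation, I would do all of these:

- Pretreat a portion with RNase H and make sure the signal goes away.
- Run your restriction prep alongside. Loci and strands should match, with the new peaks mostly narrower and much less often ending within 5 bp of a restriction site.
- Make a synthetic half R-loop with a defined junction. Give 10 ng of it 20 U for ten minutes at 37 °C, pull down and sequence. Starts should stack on that junction.

Don't oversell the precision. Near-base accuracy has only one synthetic substrate behind it, both genomic preps rely on the same antibody, and every edge is a population average.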